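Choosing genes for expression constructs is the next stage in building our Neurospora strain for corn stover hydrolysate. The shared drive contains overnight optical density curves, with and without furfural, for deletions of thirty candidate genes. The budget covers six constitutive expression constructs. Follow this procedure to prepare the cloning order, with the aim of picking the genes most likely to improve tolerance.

1. Before ordering, test all thirty deletions on agar and in liquid at zero, moderate and strong doses. Absorbance alone can miss useful genes, though how often is unknown.
2. Follow colony radii for several days, scoring delay separately from extension rate, because strong doses stall growth initially.
3. Divide each deletion's treated/untreated rate ratio by wild type's to discount general slowness. Values below one indicate sensitivity.
4. Choose among reproducible, complemented hits from either format, since a gene found only on agar can still improve liquid tolerance when constitutively expressed.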